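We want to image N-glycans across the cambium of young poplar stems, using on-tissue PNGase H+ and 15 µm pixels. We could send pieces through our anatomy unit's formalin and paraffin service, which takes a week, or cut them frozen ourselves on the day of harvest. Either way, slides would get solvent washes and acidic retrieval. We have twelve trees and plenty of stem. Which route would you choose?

The deciding point is that your measurement comes after both washing and digestion. Whenever that is so, preserving a sample in its native state is not sufficient. The target also has to resist extraction and remain approachable by a bulky enzyme, and untreated material may fail on either count.

Here the vulnerable molecules are the stem's glycoproteins. In soybean nodules, frozen sections can be devoid of detectable N-glycans while fixed ones work, probably because crosslinking retains the proteins or keeps their glycans accessible. I can only suspect that poplar behaves likewise, especially as other groups' results are mixed. If it does, the quick route would understate the cambium's glycans or miss them entirely.

Take the formalin and paraffin route, which is the sensible default for plant tissue. Ask for 24 hours in 10% formalin and 7 µm sections on indium tin oxide slides. After dewaxing and rehydration, steam them in citraconic buffer near pH 3 for 30 minutes. Tell the unit not to transfer them to water afterwards: they should be dried as they are, because PNGase H+ performs best around pH 2.6. Before processing all twelve trees, split one stem between the routes. A usable preparation should show xylosylated and core-fucosylated glycans on the tissue, with no signal in cracks.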